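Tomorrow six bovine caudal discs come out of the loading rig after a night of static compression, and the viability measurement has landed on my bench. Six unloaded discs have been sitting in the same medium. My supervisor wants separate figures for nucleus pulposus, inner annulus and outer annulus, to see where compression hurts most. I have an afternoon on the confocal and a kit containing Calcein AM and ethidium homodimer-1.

Most people would dice the tissue and stain it directly. However, calcein can miss living outer annulus cells even in small pieces, while ethidium still works, so tissue that is about 90% alive reads around 3%. I would wrongly blame the culture or the load.

I will first give the pieces 1 mg/mL Collagenase P in serum-free DMEM for 1 hour at 37°C. Killed tissue looks red whether calcein penetrates or not, so I also need freshly dissected controls from all three regions. Each should exceed roughly 85% before I interpret anything.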